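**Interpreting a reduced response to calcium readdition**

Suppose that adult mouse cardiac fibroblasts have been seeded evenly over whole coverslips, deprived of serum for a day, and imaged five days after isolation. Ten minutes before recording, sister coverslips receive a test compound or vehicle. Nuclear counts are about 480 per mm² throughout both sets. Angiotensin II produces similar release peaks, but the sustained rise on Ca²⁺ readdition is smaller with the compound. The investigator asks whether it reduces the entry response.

Weak entry can be a product of culture conditions. When these fibroblasts grow sparsely on glass for about five days, they become myofibroblast-like, release less Ca²⁺, and may show no entry. Seeding in a small drop is then useful for holding local density above a working target of about 300 cells/mm².

Here, both sets are already well above that target and are the same age. A ten-minute exposure is also too brief to create a difference in growth. Whole-coverslip seeding is suitable, and the ordinary comparison with vehicle should go ahead.

1. Select fields by the same rule on every coverslip. Place a small measurement region inside each cell so that its neighbors contribute little light.
2. Subtract background and calculate the fluorescence ratio, or the change relative to baseline for a single-wavelength dye.
3. Quantify release as the angiotensin II peak in Ca²⁺-free solution minus the resting signal.
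4. Quantify entry as the mean signal in a fixed window after Ca²⁺ returns, minus the signal just before its return. Use the same window throughout.
5. Confirm that vehicle cells show a brief peak followed by a smaller, sustained rise on readdition. Record the nuclear counts and the routine α-smooth muscle actin stain of a parallel coverslip with the results.
6. Average cells within each coverslip, then average coverslips for each treatment within each heart.
7. Calculate the compound-minus-vehicle difference for each independent heart, and report the mean difference with its confidence interval.

If the reduction is consistent across hearts, conclude that the compound lowers the entry response under these conditions. Similar release peaks argue against a general loss of receptor signaling or stored Ca²⁺. Identifying the molecular target requires further work, because membrane potential and Ca²⁺ clearance also shape the sustained signal. There is no reason to replate these cultures or to attribute the difference to their density.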